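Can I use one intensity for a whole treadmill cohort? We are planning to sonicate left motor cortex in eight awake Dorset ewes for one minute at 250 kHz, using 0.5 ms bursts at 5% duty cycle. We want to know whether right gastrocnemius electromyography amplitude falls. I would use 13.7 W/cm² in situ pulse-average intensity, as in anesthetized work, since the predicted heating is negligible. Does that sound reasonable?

Set it ewe by ewe. At 13.7 W/cm², most awake ewes shake their heads or move suddenly, despite the low duty cycle and negligible predicted heating. The reason remains unsettled, but the remedy works. Before recording, sonicate each animal for about ten seconds, and keep stepping the intensity down until she shows no disturbance. Budget for around 5 W/cm² in situ, or about 20 W/cm² in free water, with an occasional ewe well below that. Tolerated doses still reduce contralateral amplitude by roughly 5%, so use each animal's own value on the treadmill.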